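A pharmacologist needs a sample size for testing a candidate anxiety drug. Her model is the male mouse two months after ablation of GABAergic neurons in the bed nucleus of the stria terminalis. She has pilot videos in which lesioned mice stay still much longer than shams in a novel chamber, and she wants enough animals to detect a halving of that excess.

Such lesions can cause epilepsy, and novelty seems to trigger attacks. Excess stillness is therefore D = B + S, where S comes from seizures and postictal suppression and B is the remainder. A drug that halves only B changes stillness by (D − S)/2. Sample size scales with the inverse square of that change, so if S is half of D, she needs four times as many mice at equal variance.

She should first record synchronized video and EEG through transfer and testing in both groups, exclude each seizure until EEG recovery, and re-estimate effect and variance. Even B may reflect chronic epilepsy.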